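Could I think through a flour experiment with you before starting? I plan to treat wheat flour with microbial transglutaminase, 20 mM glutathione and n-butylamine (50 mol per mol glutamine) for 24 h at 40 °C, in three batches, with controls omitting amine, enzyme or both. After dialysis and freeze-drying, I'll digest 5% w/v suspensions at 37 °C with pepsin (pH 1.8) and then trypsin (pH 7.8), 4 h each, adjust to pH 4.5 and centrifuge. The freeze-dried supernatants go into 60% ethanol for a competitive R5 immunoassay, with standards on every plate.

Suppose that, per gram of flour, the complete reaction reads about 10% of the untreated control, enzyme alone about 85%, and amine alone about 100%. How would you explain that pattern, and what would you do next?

I'd read that as the enzyme attaching butylamine to gluten glutamines and removing about 90% of the R5 reactivity. The antibody recognises QQPFP and related sequences, so a butyl group on a glutamine in or beside those motifs should weaken binding. Glutathione helps by opening the disulfide-linked network, giving the enzyme better access.

The controls fit nicely. Amine alone does nothing because it needs the catalyst to form the bond, and then it dialyses away. Enzyme alone can cross-link glutamine to lysine or deamidate a little of it, but gluten is poor in lysine, so a small fall makes sense. That 15% may even be within your assay scatter.

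Could the modified protein simply be failing to reach the ethanol extract? To explain your result, roughly nine-tenths of the reactive material would have to be left behind, and only in the complete reaction. Cross-linking should be greatest with enzyme alone, since butylamine competes with lysine, yet that sample still reads 85%. Butyl groups do add hydrophobicity, but eight hours of digestion breaks the protein into peptides, and 60% ethanol is a good solvent for those. Recovery might shift somewhat at the pH 4.5 spin, but a tenfold loss is unlikely, so I'd stay with epitope modification.

Next, I'd run LC-MS/MS on the digests to locate the modified glutamines, looking for an extra 56 Da per butyl group, particularly in the immunodominant alpha- and omega-gliadin sequences. Then I'd treat the modified and control digests with tissue transglutaminase and compare them on gluten-specific T cells from coeliac donors. R5 tells you about antibody binding, and that experiment will tell you whether you have also blocked the recognition that drives the disease.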